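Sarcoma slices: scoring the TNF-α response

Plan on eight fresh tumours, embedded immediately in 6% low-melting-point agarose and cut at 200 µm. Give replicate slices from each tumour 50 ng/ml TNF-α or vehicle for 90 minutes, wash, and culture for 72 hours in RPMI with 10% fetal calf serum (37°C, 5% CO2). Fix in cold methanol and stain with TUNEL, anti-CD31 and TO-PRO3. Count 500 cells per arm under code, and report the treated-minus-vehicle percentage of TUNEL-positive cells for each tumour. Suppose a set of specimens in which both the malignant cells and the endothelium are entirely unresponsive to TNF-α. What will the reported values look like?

Cutting injury and three days without a blood supply will kill some cells, so both arms may contain plenty of TUNEL-positive nuclei. However, treated and vehicle slices come from the same tumour and undergo the same cutting, washing and culture, so that death subtracts out on average. To create a false response, it would have to fall systematically harder on the treated slices, and culture stress cannot do that by sensitising cells that are entirely unresponsive to TNF-α. A background approaching 100% could conceal a real response, but 200 µm slices are thin enough for diffusion to sustain much of the tissue, and there is no response to conceal in these cells anyway.

Macrophages, lymphocytes and other stromal cells could still respond, and they may enter your count. Their contribution is likely to be small. If they made up a fifth of the nuclei, an extra quarter of them would have to be dying at 72 hours to shift the result by five percentage points. That is a lot to expect from a 90-minute pulse in cells where TNF-α usually promotes activation and survival.

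What will remain is sampling variation. With an illustrative background of 20% and 500 cells per arm, counting alone gives a standard error of roughly 2.5 percentage points on each difference, so about 95% of values would fall within five points of zero. Patchy necrosis and differences between slices will widen that range, without favouring either arm.

You should therefore expect eight values scattered around zero, some positive and some negative, typically by a few percentage points and occasionally by more in a heterogeneous tumour. Their mean should be close to zero even if the raw TUNEL percentages are high and vary greatly between tumours. The subtraction will correctly show no consistent TNF-α response.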